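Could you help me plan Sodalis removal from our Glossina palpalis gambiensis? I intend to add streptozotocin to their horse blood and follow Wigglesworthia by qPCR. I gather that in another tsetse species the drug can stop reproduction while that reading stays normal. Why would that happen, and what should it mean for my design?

A Wigglesworthia density reading comes from dividing the symbiont's genome copies by the fly's. It counts DNA, and so reports neither how well the bacteria function nor what state the ovaries are in.

In laboratory Glossina morsitans morsitans, 2.5–20 µg/ml leaves this ratio normal, yet the ovaries waste away and no larvae follow the first cycle. The drug is probably toxic to the fly itself, though it might impair Wigglesworthia without reducing genome copies. Under either explanation, the remedy in those flies is 0.5 µg/ml in each meal, which maintains fecundity and clears the offspring.

Because your species differs, begin by running that regimen beside untreated blood from emergence. Record larvae per surviving female until at least the second cycle is complete. Check progeny for Sodalis by qPCR and microaerophilic culture, and keep your density assay to detect loss of the other symbionts. Adjust downward for harm to breeding or those symbionts, or gently upward, short of 2.5 µg/ml, for lingering Sodalis. Adopt a dose only once it delivers both cleared progeny and sustained deposition.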